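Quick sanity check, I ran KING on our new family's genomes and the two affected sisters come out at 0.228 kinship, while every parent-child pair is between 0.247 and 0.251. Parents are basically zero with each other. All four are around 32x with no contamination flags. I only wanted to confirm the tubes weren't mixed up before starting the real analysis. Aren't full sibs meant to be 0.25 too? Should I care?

No, 0.228 is normal for full sisters. Parent and child share one allele by descent at essentially every autosomal site, so they sit tightly at 0.25. Siblings only average 0.25, because recombination varies how much they share, and most fall between about 0.21 and 0.29. Half sisters would be near 0.125.

Kinship can't see two possible swaps:

- Exchanging the parents gives the same numbers, so check their sex from X heterozygosity or Y coverage.
- Exchanging the sisters only shows up against an independent genotype, though it won't affect a search for variants they share.

If the sexes match, go ahead with the analysis.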